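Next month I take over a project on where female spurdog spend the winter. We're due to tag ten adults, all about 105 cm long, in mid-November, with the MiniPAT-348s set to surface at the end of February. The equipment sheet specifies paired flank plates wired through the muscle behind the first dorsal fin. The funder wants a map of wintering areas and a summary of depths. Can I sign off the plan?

I'd move the plates if we needed a year. Wires in that muscle can work out, and most tags would be expected to shed at around six to seven months, so for long deployments on females this big I'd take the front wire through the cartilage at the first dorsal spine's base.

But mid-November to the end of February is three and a half months, comfortably within what the rear site serves for. I'll keep both wires in the muscle, clear of the vertebral column, and approve the plan as written.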